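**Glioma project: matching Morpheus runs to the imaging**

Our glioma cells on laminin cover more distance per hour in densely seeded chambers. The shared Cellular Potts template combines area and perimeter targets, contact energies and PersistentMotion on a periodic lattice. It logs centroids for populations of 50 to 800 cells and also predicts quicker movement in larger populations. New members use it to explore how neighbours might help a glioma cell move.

1. View crowded runs coloured by cell identity, and count connected regions per cell, joining across lattice edges. The template lets cells tear and leak past each other, which centroid logs miss.
2. Always repeat all population sizes with just ConnectivityConstraint added. This is the key control, because intact cells may slow down instead.
3. Test a cell alone, since rejected updates may make recalibration necessary.
4. Reject any speed advantage that ends when tearing ends, especially if persistence never rose with it, because it is no evidence of help from neighbours.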